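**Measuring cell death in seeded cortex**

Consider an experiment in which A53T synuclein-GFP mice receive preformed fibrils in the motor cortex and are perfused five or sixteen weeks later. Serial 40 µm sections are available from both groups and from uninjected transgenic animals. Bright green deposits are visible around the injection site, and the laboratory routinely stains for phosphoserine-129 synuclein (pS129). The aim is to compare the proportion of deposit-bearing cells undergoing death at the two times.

The most consequential choice is which cells enter the count. Admit them on GFP morphology alone, and treat pS129 as a property to record afterwards. GFP is a sound guide because the fluorescent inclusions correspond to fibrils, while free GFP is not appreciably drawn into them.

Insisting on antibody confirmation seems rigorous, but a small group of inclusions lacks pS129, and their host nuclei are frequently pyknotic. When pyknosis is rare among the remaining cells, this group can account for much of the visible death. Deposits associated with microglia, possibly engulfed debris, are usually negative too.

1. **Acquire four channels.** Use 405 nm for DAPI, 488 nm for native GFP and 640 nm for pS129. At 561 nm, cycle through GFAP, NeuN and Iba1 on consecutive sections.
2. **Calibrate on uninjected tissue.** Choose brightness and size thresholds that reject even somatic fluorescence and presynaptic puncta.
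3. **Find inclusions with pS129 concealed.** This applies to field selection too. Accept intense compact or flame-like profiles, which often accompany a nucleus cleared of GFP.
4. **Characterize the hosts.** Locate each nucleus in three dimensions, then assess pyknosis, pS129 and identity independently. Retain cells of unknown type.
5. **Calculate per animal.** Divide pyknotic hosts by all GFP-defined hosts, overall and within each pS129 class and cell type.
6. **Verify the calls, particularly the negatives.** Exclude autofluorescence with anti-GFP in another channel, support aggregation with X-34 on sections without DAPI, and support death with TUNEL.

Compare the time points within cell types. By sixteen weeks, expect most inclusions to be in astrocytes, which can survive with them for months, whereas neurons last about a week. A falling pooled fraction is thus compatible with severe neuronal loss.

These expectations rest on one strongly overexpressing line, and the link between absent pS129 and pyknosis remains unexplained. Check both patterns on a few pilot sections.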